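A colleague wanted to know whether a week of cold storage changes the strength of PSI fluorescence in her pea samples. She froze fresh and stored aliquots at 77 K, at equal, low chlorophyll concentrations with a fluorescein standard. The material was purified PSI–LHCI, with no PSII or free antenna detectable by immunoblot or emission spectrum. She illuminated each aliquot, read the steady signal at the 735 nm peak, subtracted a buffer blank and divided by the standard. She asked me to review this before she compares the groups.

Her choice of 735 nm is sound. The PSI peak becomes a doubtful place to measure when PSII is emitting too, as in a frozen leaf. There, a long PSII tail runs under the PSI band and adds variable fluorescence that can be mistaken for spillover. One then looks for the Fv/Fm minimum, near 750 nm, and estimates the PSII share that is left.

These aliquots, however, contain purified PSI–LHCI with no detectable PSII. Nothing in them supplies that tail, so there is no trough to locate and no share to subtract. Shifting to 750 nm would only cost her signal.

She should go ahead with the blank-corrected, normalised peak readings. For each independent preparation, she can divide the stored value by the fresh one, then report the mean ratio with its confidence interval. Tubes, excitation and slit widths should match between groups, as usual. Her dilute samples limit reabsorption, and the standard helps to account for differences in freezing and positioning. The analysis needs no further correction.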